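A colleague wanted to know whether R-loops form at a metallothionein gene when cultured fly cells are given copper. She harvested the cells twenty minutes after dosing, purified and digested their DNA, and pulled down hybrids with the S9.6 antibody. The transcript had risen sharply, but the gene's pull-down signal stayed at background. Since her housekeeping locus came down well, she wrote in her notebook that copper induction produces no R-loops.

That conclusion is premature. Hybrids at a newly activated gene may fall apart during unfixed extraction while stable housekeeping hybrids survive, so her control cannot validate the negative. She should use R-ChIP: express tagged RNase H1, add copper, crosslink with formaldehyde before harvesting, sonicate, immunoprecipitate the tag and run qPCR. Hybrids are indicated, indirectly, if signal rises with copper and exceeds both an intergenic site and copper-treated empty-vector cells. Support for this approach is limited and comes from yeast, so she should run both assays on the same culture.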